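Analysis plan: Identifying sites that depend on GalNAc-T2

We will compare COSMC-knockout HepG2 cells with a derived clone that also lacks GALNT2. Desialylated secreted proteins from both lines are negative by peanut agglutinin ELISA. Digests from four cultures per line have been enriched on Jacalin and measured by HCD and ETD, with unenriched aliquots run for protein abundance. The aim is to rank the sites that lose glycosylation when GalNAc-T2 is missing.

Site totals will include both Tn and core 1. These lines lack a chaperone but retain the synthase gene C1GALT1, so they may extend a little GalNAc despite the ELISA result. If extension differs between clones, counting only Tn could make a galactosylated site appear to have lost its sugar.

The first search will therefore specify HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable serine and threonine modifications, permitting mixed and fully occupied peptides. Jacalin captures both structures.

Because other groups' experience of residual core 1 is mixed, the analyst will check each clone separately. Supporting evidence will be an m/z 366.140 ion and a gain of 162.0528 Da per galactose over the all-Tn peptide. Sites that ETD cannot resolve will be flagged as ambiguous.

We will sum validated glycoforms for each site, normalize to protein abundance and rank the decreases. These sums are approximate because glycoforms ionize differently. Sites where Tn falls while core 1 rises will be reviewed before being called GalNAc-T2 dependent. Any follow-up that requires the absence of core 1 will use verified C1GALT1 knockouts.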